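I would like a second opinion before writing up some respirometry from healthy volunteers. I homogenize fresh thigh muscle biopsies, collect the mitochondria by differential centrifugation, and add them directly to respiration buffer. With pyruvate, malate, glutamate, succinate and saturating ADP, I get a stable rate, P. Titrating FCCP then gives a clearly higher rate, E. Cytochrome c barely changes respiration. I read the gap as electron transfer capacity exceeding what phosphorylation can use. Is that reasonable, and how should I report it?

Your reading is reasonable. These are mechanically isolated mitochondria, so no plasma membrane stands between them and the ADP, and there is no digitonin dose to adjust.

A similar gap would deserve suspicion in digitonin-treated blood mononuclear cells, where healthy samples should give E close to P. Too little detergent leaves some of those cells closed to ADP while FCCP still enters, and too much depresses E and then both rates. Neither can happen in your preparation. Phosphorylation can truly limit respiration in human muscle, so proceed with the standard analysis.

1. Take P from the stable interval with all substrates and saturating ADP present.
2. Take E from the highest stable interval of the FCCP titration, confirming that the next addition gave no further rise.
3. Subtract residual oxygen consumption, measured after rotenone and antimycin A, from each. If you did not record it, state that the rates are uncorrected and include it in future runs.
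4. Normalize both rates to the mitochondrial protein in the chamber.
5. Calculate P/E and the excess capacity, E − P, for each preparation. You can also give 1 − P/E, the fraction of electron transfer capacity left unused during ADP-stimulated respiration.
6. Average technical replicates within each volunteer, then summarize across volunteers with confidence intervals.
7. Report the substrates, ADP concentration, temperature and FCCP range. Include the cytochrome c response as evidence that the outer membranes were largely preserved, and explain any exclusions.

Keep technically sound runs even when P/E is well below 1, since that ratio is part of your result. You can write that, under these substrate conditions, electron transfer capacity exceeded oxidative phosphorylation capacity, consistent with limitation by the phosphorylation system.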